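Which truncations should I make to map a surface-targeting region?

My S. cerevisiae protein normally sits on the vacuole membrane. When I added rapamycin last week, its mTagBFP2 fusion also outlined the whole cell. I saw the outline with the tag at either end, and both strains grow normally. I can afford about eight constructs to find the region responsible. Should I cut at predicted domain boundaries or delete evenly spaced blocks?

Make your first construct a full-length GFP fusion with the same promoter, linker, terminus and copy number. In budding yeast, mTagBFP2 fusions often outline the cell spuriously, and only in some experiments, so an irrelevant deletion could appear to abolish targeting. Switching ends retained that fluorophore, and healthy growth doesn't establish localization.

Compare both colors side by side, with and without rapamycin, on three or more days, recording the outlined fraction daily. Start truncating only if rapamycin consistently moves the GFP version too. An exclusively blue outline is probably a tag artifact.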